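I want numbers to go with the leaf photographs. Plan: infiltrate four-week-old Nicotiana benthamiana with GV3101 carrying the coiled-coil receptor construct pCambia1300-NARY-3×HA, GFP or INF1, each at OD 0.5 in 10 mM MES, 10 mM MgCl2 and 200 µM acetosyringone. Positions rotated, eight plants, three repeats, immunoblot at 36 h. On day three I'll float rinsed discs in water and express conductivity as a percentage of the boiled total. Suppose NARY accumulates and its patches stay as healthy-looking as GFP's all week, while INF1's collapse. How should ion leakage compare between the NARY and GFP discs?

Conductivity rises when damaged membranes let cellular electrolytes escape into the water. The question is therefore whether anything could make healthy-looking NARY tissue leak appreciably more than healthy-looking GFP tissue.

One possibility is background from the procedure. Magnesium chloride and MES contribute ions, GV3101 provokes a mild defence response, and punching discs ruptures cells at the edge. However, the buffer has had three days to disperse, rinsing removes much of the surface and cut-edge material, and acetosyringone contributes negligible conductivity. All are matched in the GFP patches, and GFP itself is ordinarily harmless. Rotation balances leaf position, while boiling corrects for total electrolyte content. These steps set a baseline above zero without favouring either construct.

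A second possibility is that the HA tag impairs NARY, since an immunoblot shows accumulation and not function. That could matter for a claim about the native receptor, but it cannot separate these two readouts. The photographs and discs test the same tagged protein, and tissue that stays intact will retain its ions whatever the reason.

Finally, leakage can reveal injury before it becomes visible, or detect scattered cell death. A substantial rise on day three, however, would usually be followed by yellowing, flecking or collapse. Patches that match GFP all week leave room for only a small hidden effect, and nothing here points to one.

NARY discs should therefore show about the same low percentage leakage as GFP discs, with INF1 clearly higher. That would support the photographs in showing that NARY-3×HA accumulates without causing detectable cell death under these conditions.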